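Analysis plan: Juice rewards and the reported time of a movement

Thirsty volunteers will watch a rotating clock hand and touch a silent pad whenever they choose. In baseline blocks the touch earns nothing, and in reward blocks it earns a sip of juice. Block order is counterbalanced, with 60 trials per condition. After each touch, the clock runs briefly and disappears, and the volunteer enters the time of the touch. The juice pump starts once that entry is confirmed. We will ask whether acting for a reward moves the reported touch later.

We will use ordinary baseline subtraction and a paired comparison. Each trial's error will be the reported minus the recorded touch time, in milliseconds. For each volunteer, we will subtract the mean baseline error from the mean reward error. We will then report the average difference, its 95% confidence interval and a two-sided t test against zero. Positive values will indicate later reports.

Mean shifts in clock tasks can mislead when an action and its outcome both occur before the answer is given. People may then occasionally supply the time of the wrong event, moving the mean by about the proportion of such answers multiplied by the delay. Those designs call for a comparison of false-report, null and causal-inference models on individual trials.

Here, the answer is locked in before any juice is delivered. Volunteers have experienced only the touch when they respond, so they have no outcome time to give by mistake, and we will fit no mixture. We will describe any difference as an effect of anticipated reward on reported movement time.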